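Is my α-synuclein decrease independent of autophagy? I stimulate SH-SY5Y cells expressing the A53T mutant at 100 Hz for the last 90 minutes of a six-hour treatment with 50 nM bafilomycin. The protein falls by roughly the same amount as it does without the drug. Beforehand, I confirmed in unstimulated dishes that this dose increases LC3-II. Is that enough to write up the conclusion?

Blot LC3-II from bafilomycin-treated dishes harvested right as stimulation ends, alongside sham dishes with and without the drug. Keep bafilomycin present until lysis, and normalize to a loading control.

Stimulation can drive accumulated LC3-II almost down to vehicle levels, which your preliminary check could never reveal. Waiting before harvest could hide that drop. If the drug raises LC3-II in shams but the stimulated band is much weaker across repeats, the block is unverified and you cannot claim independence. If it stays elevated, your argument stands. The interference is not widely replicated, so either outcome is possible.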